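Comparing an agent with nothing measures its packaging together with its special activity.

Nanodisks are tiny lipid-protein carriers that can bring a signalling protein to cultured blood stem cells. Even unloaded, they can boost cell counts, for no known reason. A buffer control therefore awards the cargo some growth that belongs to the carrier.

A truncated form of the enzyme HUWE1 can need a partner protein to make ubiquitin chains, yet accept one that cannot pass ubiquitin along. How this works is unknown, but simply omitting the partner makes an inactive protein look active.

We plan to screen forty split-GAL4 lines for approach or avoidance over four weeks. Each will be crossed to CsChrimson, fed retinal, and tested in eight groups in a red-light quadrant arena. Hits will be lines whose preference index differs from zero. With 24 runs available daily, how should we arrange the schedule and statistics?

The hit rule treats everything besides neuronal activation as having no effect.

| Case | Feature tested | What comes with it | Fair reference |
|---|---|---|---|
| Cells | Cargo | Disk | Unloaded disk |
| Enzyme | Ubiquitin transfer | Partner's presence | Dead partner |
| Flies | Activation | Transgenes, light | Empty split-GAL4 with effector |

Any background preference would shift all forty scores together. The analogy can't give its direction, but limited evidence shows that empty split-GAL4 controls can be attracted to red light when empty GAL4 controls aren't. Neutral lines would become hits, while aversive lines scoring zero would be dropped.

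Reserve slots throughout every day for both empty hemidrivers crossed to the same effector, with identical rearing, retinal and illumination. Check that this baseline is stable across days. Then test each line's mean minus the control mean, counting groups as replicates and correcting for forty comparisons.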